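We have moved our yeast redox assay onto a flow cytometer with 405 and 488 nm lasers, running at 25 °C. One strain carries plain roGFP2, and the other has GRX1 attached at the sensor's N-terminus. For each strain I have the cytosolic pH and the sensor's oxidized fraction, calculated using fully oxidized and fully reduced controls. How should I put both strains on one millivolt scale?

Most people would first apply −280 mV to both sensors, reasoning that a catalyst cannot shift a midpoint. Attaching GRX1 changes the protein, though, so that shortcut makes the fusion strain look about 10 mV too oxidized on any instrument. Use −278 mV for plain roGFP2 and −290 mV for the fusion in E = midpoint + 12.85 ln[f/(1 − f)] − 59.16 × (pH − 7), where f is the oxidized fraction. Support for the offset is limited, so titrate both purified proteins together in DTT redox buffers before interpreting a small strain difference.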